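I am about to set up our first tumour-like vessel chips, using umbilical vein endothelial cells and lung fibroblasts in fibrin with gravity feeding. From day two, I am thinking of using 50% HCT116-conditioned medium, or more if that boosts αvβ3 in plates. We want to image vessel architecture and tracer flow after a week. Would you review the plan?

Start with one-third instead. You should get vessels around 50% wider than unconditioned ones that still carry tracer. At half or above, shapes become extreme and perfusion is hit or miss, though I have no failure percentage to give you. Plate αvβ3 goes on rising with dose, so following it would steer you into that range.

Run a few chips each with zero, one-third and one-half, plus one-half cell-free DMEM with serum. Check diameters and dextran flow on day seven, and keep one-third if it delivers both widening and dependable perfusion.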